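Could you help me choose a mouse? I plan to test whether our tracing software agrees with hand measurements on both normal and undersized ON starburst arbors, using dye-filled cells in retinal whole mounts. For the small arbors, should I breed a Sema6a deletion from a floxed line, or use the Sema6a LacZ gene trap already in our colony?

An insertion that leaves the coding exons in place may only turn a gene down. That misleads when a conclusion rests on activity being zero, because the remainder can keep a dependent process looking normal. Your trap probably does retain function: it spares juvenile OFF cells that a deletion affects. To claim that those cells don't need Sema6a, you would need a verified germline deletion, and a negative antibody stain would be no substitute.

Your question, however, is whether two measurements of the same arbor agree. The trap cuts ON area by more than half, and leftover Sema6a can't alter what that comparison means. Use the trap mice you have, with wild-type littermates for the normal arbors.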